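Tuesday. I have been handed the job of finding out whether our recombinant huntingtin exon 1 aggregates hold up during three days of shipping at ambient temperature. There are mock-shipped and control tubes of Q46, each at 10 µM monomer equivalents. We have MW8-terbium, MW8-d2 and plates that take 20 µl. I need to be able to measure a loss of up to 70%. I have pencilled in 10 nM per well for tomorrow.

I picked 10 nM to avoid antigen excess, but I should check the bottom of the range first. MW8/MW8 TR-FRET only picks up these aggregates above roughly 40 nM, with about two log units of usable signal. The picomolar figures I had in mind belong to washed electrochemiluminescence. Both tubes would probably look like buffer, and I would learn nothing about shipping.

If I start at 500 nM, a 70% loss leaves 150 nM, nearly four times the limit. So I will resuspend, dilute tenfold in buffer with albumin and Tween-20, and add 10 µl to 10 µl antibody mix. The base recipe uses 1 ng donor and 10 ng acceptor in 6 µl, which means I need about 3.3 ng and 33 ng. I will read at 665 and 615 nm after an hour at room temperature.

That 40 nM is only a guide for our reader. Before using the shipped tubes, I will titrate the control twofold from 2.5 µM to about 20 nM and check proportionality across 150–500 nM. I will suspect antigen excess if diluting increases the signal.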